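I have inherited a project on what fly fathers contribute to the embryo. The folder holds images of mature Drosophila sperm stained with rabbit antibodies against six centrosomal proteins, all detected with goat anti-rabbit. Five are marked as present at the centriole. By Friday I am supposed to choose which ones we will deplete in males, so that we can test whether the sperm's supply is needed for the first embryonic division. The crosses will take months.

Normally I would rank the proteins by spot brightness, but that assumes the primaries produced the spots. Most goat IgG secondaries mark this part of mature sperm even when used alone. All five calls share one secondary, so we could spend months depleting proteins the sperm centriole never carries.

I need to rebuild the list before choosing. I will restain with an anti-rabbit VHH nanobody, or a chicken IgY secondary, since a donkey product would probably repeat the problem. Each run gets a slide without primary, incubated and imaged identically, and I will score it on mature sperm. Clean spermatocytes in the old images would prove nothing. Support for these reagents is limited, so I want to see a blank nuclear base myself.

The rabbit antibodies could stick too, which means adding nonimmune rabbit IgG at the same concentration. A candidate goes forward only if it clears these controls and is backed by a fluorescent tag or by loss of signal in sperm lacking it. On Friday I will report all five as unconfirmed.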